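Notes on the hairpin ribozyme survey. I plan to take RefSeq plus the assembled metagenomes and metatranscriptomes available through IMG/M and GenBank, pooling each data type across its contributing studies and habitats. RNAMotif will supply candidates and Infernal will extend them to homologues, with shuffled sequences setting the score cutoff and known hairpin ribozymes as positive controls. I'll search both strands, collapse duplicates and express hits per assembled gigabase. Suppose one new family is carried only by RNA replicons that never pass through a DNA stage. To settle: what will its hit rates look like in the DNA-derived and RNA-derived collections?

Let's follow one of these replicons from its host cell. It is copied from RNA into RNA, cleaves itself and closes into a circle. When the sample is scooped up and waits to be frozen, replication may stop and some copies decay, but a compact circle resists exonucleases. It needn't stay active, because we only need its sequence.

If we send it into a DNA extraction, it may be digested by RNase or carried along. Could that carryover give us hits? Ordinary DNA library preparation has no reverse transcription, so the molecule has essentially no route to becoming a read. In an RNA workflow, it is copied into cDNA and sequenced. Poly(A) selection may discard it, and tight folding or self-cleavage may cost us some intact motifs. But those losses would have to be nearly total across many studies to erase the family, which is unlikely with fragmented, randomly primed libraries in the pool. Searching both strands catches either polarity.

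Finally, its sequence gets filed in a database. RefSeq includes transcripts and RNA virus and satellite genomes, so our molecule could turn up there without ever having been DNA in nature. We should therefore assign those records by source molecule. Occasional mislabelled libraries or chance matches could also add a stray hit, but hardly a rate rivalling the real signal.

So we expect essentially zero hits per gigabase in DNA-derived genomes and metagenomes, apart from the false-positive background, and a clearly higher rate in metatranscriptomes, provided its hosts were sampled. The RNA hits will probably cluster in particular studies, so the size of the pooled rate will reflect the mix of habitats and library methods, while the contrast with DNA should hold.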